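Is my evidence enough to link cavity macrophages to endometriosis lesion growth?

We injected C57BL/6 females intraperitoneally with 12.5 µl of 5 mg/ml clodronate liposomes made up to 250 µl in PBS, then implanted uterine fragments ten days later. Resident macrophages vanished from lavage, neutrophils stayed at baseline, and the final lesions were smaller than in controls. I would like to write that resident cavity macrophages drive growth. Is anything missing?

Add a rescue group. Eight days after depletion, give 100,000–200,000 purified cavity macrophages from congenic donors, implant as before, and compare lesions with those in depleted mice given vehicle and in undepleted controls. Track where the donors settle, as some enter the omentum.

You need this because your 0.0625 mg does not stay in the abdomen. It passes through lymph to blood and wipes out most Kupffer cells by the next day. Baseline neutrophils say nothing about that spread.

Also collect lavage, liver and omentum from treated and control mice at 24 hours, implantation and harvest. Define Kupffer cells as F4/80-high and CD11b-intermediate, leaving TIM4 out of the gate, then report their number and TIM4-positive percentage. An ordinary number with a low percentage means replacements have arrived. In omentum, compare TIM4 within CD102 subsets. Partial loss there seems likely but is less certain, so measure it with your batch.

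Without rescue, write that lesions were smaller after macrophage depletion affecting several tissues.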